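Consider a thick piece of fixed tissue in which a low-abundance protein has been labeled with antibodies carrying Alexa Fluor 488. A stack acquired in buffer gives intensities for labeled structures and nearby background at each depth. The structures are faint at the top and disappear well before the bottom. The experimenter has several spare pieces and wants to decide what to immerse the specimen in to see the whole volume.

The telling detail is that an already faint label is a xanthene dye. This family is dimmed by iodinated contrast agents, including the iohexol (Histodenz) present at about 80-88% w/v in the standard clearing medium, RIMS.

To see what follows, model the measured intensity as

I(z) = k × N × q × T(z) + b.

Here k represents the instrument settings, N the amount of dye, q its brightness relative to buffer, T the optical throughput at depth z, and b the background. Staining has fixed N. Raising k with laser power also raises autofluorescence and bleaching. That leaves q and T.

Adding iohexol improves T by matching refractive index, but progressively lowers q. We should therefore obtain part of the index from something else. OPTIClear reaches 1.47-1.48 with only 32% iohexol, using 2,2'-thiodiethanol (TDE) to match lipid-rich compartments and N-methylglucamine to help penetrate dense protein. Its q is still below 1, by an amount that must be measured.

First, combine 3.2 g iohexol, 2.05 mL TDE and 2.0 g N-methylglucamine with a little water. Once they dissolve, titrate to pH 7-8 with hydrochloric acid and dilute to 10 mL.

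Second, image a washed spare in buffer. Soak it in at least triple its volume of medium, shaking gently at 37 °C. Even a millimeter usually needs only six hours. Mount it in that same liquid and revisit the field promptly with k unchanged.

Third, select structures at the surface. There T is close to 1, and k and N cancel, giving

q ≈ (I − b) in medium / (I − b) in buffer.

Fourth, repeat with a separate spare for each rival medium. Inspect contrast at the deepest required plane, both immediately and after a realistic wait. This matters because the evidence extends little beyond dye tests and human brain.

Finally, take the brightest medium that gives adequate depth, use it for equal times on all specimens, and move them back to PBS afterward, as signal declines with long soaking.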